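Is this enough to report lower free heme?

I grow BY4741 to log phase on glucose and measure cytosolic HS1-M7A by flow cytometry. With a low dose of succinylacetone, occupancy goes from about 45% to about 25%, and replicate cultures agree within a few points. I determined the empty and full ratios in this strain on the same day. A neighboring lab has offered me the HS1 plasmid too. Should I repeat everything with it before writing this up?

A hasty repeat with HS1 could tell you that almost nothing happened. In your strain that sensor is about 95% occupied or more, so it can stay nearly full through a real, moderate drop in heme.

Switching is useful when the transcription factor Hap1 is functional, as in W303 or a repaired S288C strain. Those cells have much less free heme without being heme-deficient. M7A is then usually nearly empty, while HS1, at around 70%, has room to fall.

You are using BY4741, which carries the transposon-disrupted HAP1 allele of S288C. This is the background behind the familiar M7A baseline of roughly 20-50%, and your untreated cells sit where they should.

Keep M7A. For each culture, calculate occupancy as (R − R_empty)/(R_full − R_empty), where R is eGFP/mKATE2 and the limits come from your heme-depleted and permeabilized, hemin-saturated cells. Your change is well beyond the replicate scatter, so report it as a fall in cytosolic free heme, expressed as occupancy. A claim about total heme would need a separate assay.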